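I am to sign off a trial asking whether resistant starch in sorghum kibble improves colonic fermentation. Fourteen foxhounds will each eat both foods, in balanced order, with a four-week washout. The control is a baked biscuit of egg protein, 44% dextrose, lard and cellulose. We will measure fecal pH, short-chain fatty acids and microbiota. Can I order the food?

Carryover comes to mind first, but the washout and balanced order deal with it. What holds my attention is how much of the control is a substitute ingredient. A difference between groups can't tell me which group moved, and a substitute that harms one will make the other look improved.

That much dextrose can give dogs diarrhea, probably osmotic, with higher pH, altered microbiota and fatty acids down by perhaps two thirds. I would be crediting sorghum for all of it. Yet between tolerated foods, a fourfold step in resistant starch at low levels may scarcely affect total acids or bacteria.

I'll hold the order. Experience elsewhere is mixed, so I'll pilot the biscuit beside a thoroughly extruded version of the sorghum recipe, which is my preferred control. I want stools of 3.5–4, with 1 liquid and 5 hard, and steady intake and weight. In the trial itself I'll read those records first, and compare fermentation only if both foods pass.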